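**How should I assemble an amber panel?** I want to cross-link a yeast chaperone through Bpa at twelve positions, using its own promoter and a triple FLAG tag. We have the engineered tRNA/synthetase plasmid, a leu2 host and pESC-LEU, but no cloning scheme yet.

**Best answer:** You would be treating a stock tool as an empty container. Such tools have activities of their own, which get attributed to your sample. A kinase substrate made in E. coli, for instance, can arrive already phosphorylated, probably by the host, flattering the kinase under test.

Your container is the vector, and its contribution would weaken cross-links, hiding real contacts. pESC-LEU carries a leucine tRNA gene starting 463 nucleotides upstream of the LEU2 start codon. It is reported to greatly impair Bpa incorporation, though the mechanism is unsettled.

Repair the backbone first. Confirm that HpaI and SfoI cut only within that gene, digest with both, then purify and religate the blunt-ended backbone. Sequence the junction and confirm growth without leucine. Then insert your tagged gene and introduce the amber codons. Check any substitute LEU2 vector for the same gene.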